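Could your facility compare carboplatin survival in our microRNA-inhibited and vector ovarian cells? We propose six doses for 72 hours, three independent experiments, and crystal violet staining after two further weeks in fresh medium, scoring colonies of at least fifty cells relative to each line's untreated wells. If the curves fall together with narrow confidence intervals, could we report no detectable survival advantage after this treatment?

A negative result after a fixed interval makes us ask whether the response had time to appear. Toads watched for only an hour, for example, can seem untroubled by sprayed ground that they avoid over a whole day.

Carboplatin has a similar trap. Protein staining at 72 hours can miss resistance that is plain after 120, probably because arrested, dying cells are counted alongside survivors. For that to happen, the readout must give credit for merely remaining in the well.

Yours requires a cell to go through about six doublings, with a fortnight to do so. A permanently arrested cell makes no colony, however well it stains. You could therefore report no detectable difference in clonogenic survival after a 72-hour exposure. We will run the experiment as you propose.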